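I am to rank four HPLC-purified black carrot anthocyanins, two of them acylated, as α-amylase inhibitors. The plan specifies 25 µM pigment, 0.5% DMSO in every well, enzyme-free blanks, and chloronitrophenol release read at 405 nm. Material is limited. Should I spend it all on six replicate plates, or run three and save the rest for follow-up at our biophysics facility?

The solvent could affect the enzyme, but the controls get the same amount.

What bothers me is that I will be counting product by its colour, with the test material still in the well. Subtracting a blank removes the material's own colour. It leaves behind any effect on the product's signal, and that error repeats on every plate.

With black carrot isolates, the error can run towards too much apparent chloronitrophenol. Compounds that survive HPLC may enhance its absorbance, though this is unproven. I expect only about 10–25% inhibition, all of which could vanish, so six plates might give me a very precise last place for a good inhibitor. Findings differ between labs, and I need to see whether it happens with ours.

I will run three plates and use the saved material to check null results by single-injection calorimetry before ranking anything. The cell gets about 1 mM substrate, with or without 100 µM isolate, at 37 °C, then enzyme to about 5 nM. I will look for lower initial power and a longer reaction with similar total heat. Then I will repeat at 25 µM to exclude a dose effect. If inhibition there appears only as a change in heat flow, calorimetry sets the order.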